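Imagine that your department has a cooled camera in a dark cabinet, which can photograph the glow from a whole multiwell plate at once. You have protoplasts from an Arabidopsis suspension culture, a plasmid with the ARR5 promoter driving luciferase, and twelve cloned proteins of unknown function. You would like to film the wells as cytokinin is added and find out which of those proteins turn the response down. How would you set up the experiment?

You may be tempted to leave the cells overnight to get brighter pictures. But that brightness is background, presumably from accumulated luciferase, and it hides most of the induction. The problem lies in the cells, so a camera suffers just as a plate reader does. Start filming about six hours after transfection.

You also need a response large enough to inhibit. With the reporter alone, cytokinin may add under ten percent to the integrated light, apparently because the cells have too little B-type response regulator. Supply one, ARR2, and expect the hormone-specific signal to grow roughly seven- to thirtyfold.

At hour zero, then, transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate. Equalise total DNA and make four to six replicates. Include reporter alone, ARR2 without candidate, and candidates without ARR2. Add ARR2 with ARR22, which should block the response, and ARR2 with non-phosphorylatable ARR22, which should not.

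At hour six, split each transfection between two wells, add D-luciferin to 200 µM and take an unsaturated image every five minutes at 25 °C. At hour seven, give one well trans-zeatin to 1 µM and the other mock. Film until hour seventeen.

Now plot each well's intensity against time. The area before treatment gives you basal activity. After treatment, subtract the mock area from the zeatin area and call that S. Inhibition is 1 − S(ARR2 plus candidate)/S(ARR2). Simply dividing total brightness would understate it.

Confirm that your proteins are expressed, and normalise to co-transfected GFP if transfection varies. Retest hits against constitutively active ARR2 D80E, which should escape inhibitors of the upstream phosphorelay.

These timings rest on one dark-grown culture. Before screening, compare starts from six to eight hours and titrate ARR2, seeking the largest S relative to scatter. Titrate ARR22 too, because excess ARR2 might hide weak inhibitors.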